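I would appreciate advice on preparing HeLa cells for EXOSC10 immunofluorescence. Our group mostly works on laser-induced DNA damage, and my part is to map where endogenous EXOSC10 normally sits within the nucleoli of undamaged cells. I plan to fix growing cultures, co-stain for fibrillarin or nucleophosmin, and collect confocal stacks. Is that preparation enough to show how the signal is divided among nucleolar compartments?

Staining untreated HeLa cells has a drawback when the target is an EXOSC10 laser stripe, because the protein's heavy concentration in nucleoli makes the stripe hard to capture. For that purpose, 1 h of 40 nM actinomycin D shifts it into the nucleoplasm and improves visibility. You are measuring the nucleolar pool itself, so the drawback does not apply. The drug would displace the very signal you want to map, and inhibiting RNA polymerase I also reorganizes nucleoli.

Grow the cells in their normal medium and fix all cultures at a similar density. Stain EXOSC10 with fibrillarin to mark the dense fibrillar component, or with nucleophosmin to mark the granular component. Include singly stained samples to check for bleed-through.

Set the exposure on the nucleoli so that their brightest pixels are not saturated, even if the nucleoplasm looks dim. Collect stacks through whole nucleoli, and compare EXOSC10 intensity profiles with each marker across independent cultures.

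Your preparation suits the question, so go ahead with untreated cells.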